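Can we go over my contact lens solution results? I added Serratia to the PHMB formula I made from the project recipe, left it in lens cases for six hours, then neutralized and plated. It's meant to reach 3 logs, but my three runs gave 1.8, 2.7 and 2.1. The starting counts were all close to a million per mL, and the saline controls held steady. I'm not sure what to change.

Your formula looks short of the target, averaging 2.2 logs, and my first suspect is PHMB being lost to surfaces. At around 1 ppm, adsorption to cases, glassware or filters can make kill both weak and variable. Your steady controls make a general recovery problem unlikely.

Next, run one fresh batch and one inoculum in new cases, cases presoaked overnight in the formula, and polypropylene tubes, with a commercial PHMB solution alongside. If only the new cases do badly, adsorption is the likely cause, so try another case type. The ISO 14729 stand-alone test can be run in tubes, though case losses still matter in use.

If yours fails everywhere while the commercial solution passes, check the preparation. PHMB often comes as a 20% stock, so confirm you allowed for that, use an intermediate dilution in polypropylene, check the pH and discard the first filtrate.

If both are weak or erratic, standardize culture age, wash the cells, disperse clumps and keep the inoculum at or below 1% of the volume, since broth consumes PHMB. Validate the neutralizer too.

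Should all that check out, the recipe itself is probably marginal. Another ingredient may be suppressing the PHMB, which you can check by testing PHMB alone at the same concentration and pH, then adding the others back singly. Try replacing some sodium chloride with propylene glycol at the same osmolality, or using borate buffer, before raising PHMB, which costs eye tolerance.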